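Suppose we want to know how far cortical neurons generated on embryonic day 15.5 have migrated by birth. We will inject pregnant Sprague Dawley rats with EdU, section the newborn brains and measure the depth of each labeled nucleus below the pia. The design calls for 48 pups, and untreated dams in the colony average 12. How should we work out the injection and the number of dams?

Each depth measurement requires a pup to be born and a nucleus to be visible. One injection influences both.

Start with the pups: dams needed = pups needed ÷ live births per dam at the chosen dose. Entering 12 assumes that treatment leaves litter size alone. That is roughly true at 10 or 25 mg/kg, but litters shrink above 25 mg/kg, so the estimate fails at a BrdU-style 50 mg/kg.

Next consider the nuclei. One 25 mg/kg injection marks a population specific to the injection day, whereas detection at 10 mg/kg rests on anecdote.

Together these conditions point to 25 mg/kg, given once. Treat two or three dams first, check their live births against colony records and stain a pup from each. If cells generated that day look faint, improve detection before adding EdU.

Why do larger doses yield fewer pups? The probable cause is that EdU is toxic to the developing litter.

Plan on 48 ÷ 12 = four dams, plus your usual reserve, each receiving 25 mg/kg on day 15.5.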